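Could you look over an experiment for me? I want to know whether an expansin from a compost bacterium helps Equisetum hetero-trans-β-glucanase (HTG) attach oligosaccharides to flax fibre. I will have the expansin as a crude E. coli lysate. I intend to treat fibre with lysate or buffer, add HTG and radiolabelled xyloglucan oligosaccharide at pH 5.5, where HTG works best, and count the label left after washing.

Add pH 4.5 and 6.5 to your first run. With the bacterial expansin EXLX1, HTG gains little or nothing at 5.5, although it is stimulated most at 4.5 and moderately at 6–6.8. Your expansin may not share that pattern, but two more buffers cost little compared with discarding a useful protein.

Replace the buffer control with an equal amount of empty-vector lysate, prepared the same way. Buffer cannot account for everything else the cells contribute.

Confirm each final pH in a mock mixture containing flax and lysate, and find an HTG dose and incubation time that keep incorporation linear at all three values. Then run both lysates in triplicate at each pH, giving 18 reactions, plus blanks with inactivated HTG.

After subtracting blanks, calculate expansin minus control and expansin divided by control within each pH. You need both because a weak baseline can make a small gain look impressive as a ratio. If the expansin lysate clearly beats its control at any pH, continue your flax work there, even if 5.5 shows nothing.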